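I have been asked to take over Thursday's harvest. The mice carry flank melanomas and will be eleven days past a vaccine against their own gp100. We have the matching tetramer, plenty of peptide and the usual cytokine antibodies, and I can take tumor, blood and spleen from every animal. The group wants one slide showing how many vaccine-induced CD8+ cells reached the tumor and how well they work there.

I cannot treat tetramer counts as the total. Freshly primed, self-reactive tumor cells may bind tetramer poorly yet make some IFN-γ under strong stimulation, so "percent functional" could exceed 100 despite real impairment.

I'll split each sample between tetramer and five hours of 1 µg/mL peptide, adding brefeldin A after one hour. The slide gets both background-subtracted frequencies. Tetramer divided by IFN-γ falling below one only in tumors would suggest undercounting, which needs checking because the evidence is limited. I'll judge function by peptide sensitivity, IFN-γ per cell and CD107a against spleen.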